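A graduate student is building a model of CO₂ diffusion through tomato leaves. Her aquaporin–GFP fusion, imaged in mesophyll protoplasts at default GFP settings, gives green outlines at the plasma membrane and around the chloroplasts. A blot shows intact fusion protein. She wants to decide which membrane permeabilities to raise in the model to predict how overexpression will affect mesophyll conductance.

**1. Do these data justify raising envelope permeability?**

They do not. That choice assumes the chloroplast outlines are GFP, but autofluorescence can produce green outlines even though chlorophyll's emission peaks in the red. The blot cannot identify the light's source. She risks modeling a location that does not exist.

**2. What must she measure before including that location?**

She should compare green-channel lifetimes at the outline, plasma membrane and chloroplast interior. GFP usually gives 2–3 ns, and background is generally shorter-lived. Alternatively, she can unmix spectra with GFP and unlabeled chloroplast references. Untransformed protoplasts at identical settings will show how bright her background is. Only after identifying GFP should she use markers or immunogold to distinguish the envelope from its surroundings.

**3. What can the model assume meanwhile?**

It can place the protein at the plasma membrane, leaving the envelope unresolved. Any permeability increase remains hypothetical, because aquaporin expression can leave mesophyll conductance detectably no different. Her prediction needs functional measurements even if both locations are confirmed.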